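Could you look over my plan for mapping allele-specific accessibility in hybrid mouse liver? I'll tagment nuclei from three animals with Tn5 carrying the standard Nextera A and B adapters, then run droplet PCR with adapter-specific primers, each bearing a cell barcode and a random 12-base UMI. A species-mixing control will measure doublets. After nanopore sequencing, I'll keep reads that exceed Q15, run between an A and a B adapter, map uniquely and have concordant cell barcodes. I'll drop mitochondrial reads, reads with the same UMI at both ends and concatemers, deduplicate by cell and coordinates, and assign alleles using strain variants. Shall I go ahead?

Your design looks sound, and the steps that discard material should mostly cost depth without favoring an allele. Only about half of tagmented fragments carry one A and one B adapter, but that is the normal Nextera loss, and fragments with matching ends amplify poorly. Each nucleus offers just a few copies of a locus, even in polyploid hepatocytes, so allelic ratios will come from pooling cells, with the three animals as replicates.

The UMIs could have caused trouble. Because they sit on PCR primers, fresh ones can be introduced in successive cycles, and more cycles would make one fragment look like more molecules. You deduplicate by cell and coordinates, however, so that inflation never reaches your counts. Dropping reads with the same UMI at both ends is also safe, since independent 12-base sequences match by chance about once in 17 million. Two homologs in one cell will rarely be cut at identical positions at both ends, so coordinate collapsing should lose very little.

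Liver mitochondria may compete for primers and sequencing capacity, and filtering will not refund those reads, but using isolated nuclei limits the burden and both alleles bear it equally. Barcode concordance and concatemer removal address chimeras, while species mixing measures doublets. At Q15, errors run at about three percent or less, and only a fraction turn one strain's base into the other's, so I would expect slight dilution of real imbalance. Fragments without a variant are merely uninformative. Preferential mapping of the reference strain is a possible directional risk, but ordinary variant-aware allele assignment deals with it using the strain variants you already have.

Yes, go ahead as planned. I am fairly confident that none of these risks warrants another control or a change to the protocol.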